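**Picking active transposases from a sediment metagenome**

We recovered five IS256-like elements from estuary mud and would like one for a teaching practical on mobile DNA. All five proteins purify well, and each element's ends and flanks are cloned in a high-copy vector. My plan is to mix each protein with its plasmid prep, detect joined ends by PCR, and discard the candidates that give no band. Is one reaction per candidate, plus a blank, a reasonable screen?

**Best answer:** Using plasmid straight from the prep is the customary approach, but it could make you discard working enzymes. That DNA is mainly supercoiled. Although supercoiling promotes end pairing for several transposases, it can suppress detectable Figure-eight formation by a copy-out/paste-in enzyme, even one that integrates best into supercoiled targets.

Give each candidate two reactions. For the main one, open the vector at a single backbone site before adding protein, keeping the ends and flanks whole. For the second, use the same amount of uncut plasmid, and cut it only once the reaction is stopped, so that PCR treats both alike. That late cut is no substitute for the early one.

Keep protein submicromolar, sample at several times, and add a linear one-ended donor to your blanks. Amplify with outward-facing primers and verify bands by cloning and sequencing. Before rejecting a candidate, see whether it inserts precleaved ends into supercoiled plasmid.

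Nobody should assume that this preference is general, since the evidence covers one enzyme. Your paired reactions will show what suits each of yours.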